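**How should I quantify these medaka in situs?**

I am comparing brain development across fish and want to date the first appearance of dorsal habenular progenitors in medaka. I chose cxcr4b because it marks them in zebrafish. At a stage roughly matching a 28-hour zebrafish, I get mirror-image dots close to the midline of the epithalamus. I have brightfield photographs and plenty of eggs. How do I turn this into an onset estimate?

**Best answer**

The natural first move is to take the youngest stage with two dots as the onset, but you might be dating the wrong organ. In a 28-hour zebrafish, that symmetric pair belongs largely to the pineal's projection neurons and can appear even in fish that fail to make habenular progenitors. Real habenular labelling has barely started, on the left.

In zebrafish at 28.5°C, you would read cxcr4b around 36 hours and verify with brn3a at 48. Those ages come from few embryos, and neither they nor the expression patterns should be assumed for medaka. Calibrate your own:

1. Collect a series from your present stage through the equivalents of those two ages and beyond.
2. Run a fluorescent in situ with HuC/D and nuclear counterstains.
3. Locate the pineal anatomically in dorsal confocal slices. HuC/D alone won't separate it from the habenulae.
4. Record when cxcr4b appears in each flanking territory, and when nearly every embryo has it.
5. Check that those territories later express brn3a, apart from the tectum.

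Until then, call your dots "epithalamic, possibly pineal".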